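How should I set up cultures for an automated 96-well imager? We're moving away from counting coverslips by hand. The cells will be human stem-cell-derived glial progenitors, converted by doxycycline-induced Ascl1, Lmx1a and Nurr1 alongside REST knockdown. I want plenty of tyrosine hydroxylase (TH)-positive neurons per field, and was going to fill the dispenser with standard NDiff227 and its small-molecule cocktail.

Load cocktail-free B27/Neurobasal instead. Whichever instrument counts them, your standard medium makes neurons that are mostly TH-negative. Replacing the base and dropping the cocktail together raises the TH fraction about tenfold or more, at similar neuron yield.

Supply doxycycline (2 µg/mL) from day 1 onward. On day 3, begin dispensing Neurobasal with B27 minus vitamin A (1:50), non-essential amino acids and L-glutamine (each 1:100), penicillin-streptomycin (1:500), LM22A4 (2 µM), GDNF (2 ng/mL), NT3 (10 ng/mL) and dibutyryl-cAMP (0.5 mM). Image TH and TAU on day 14, and export both counts.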